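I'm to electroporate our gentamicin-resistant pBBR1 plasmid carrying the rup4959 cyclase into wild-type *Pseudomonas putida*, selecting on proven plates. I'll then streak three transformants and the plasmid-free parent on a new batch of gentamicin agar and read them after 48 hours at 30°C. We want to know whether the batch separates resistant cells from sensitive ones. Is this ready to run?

I'll be choosing cells by one gene on a construct that also carries another. Selection vouches only for the marker, so a clone with broken cargo can pass as a good one. That could happen here: electroporation has been reported to rearrange pBBR1 plasmids carrying rup4959, while conjugation did not. In a comparison of mutants, I might then blame a mutation for smooth colonies that really lacked a working cyclase, and so I'd deliver the plasmid by triparental mating.

To mislead me, though, the damage has to affect something I'm reading, and I'm reading only growth on gentamicin. Each transformant will already have shown its resistance on proven plates. Wrinkled or smooth, it will serve.

I'll electroporate as planned, and pass the batch if the transformants grow and the parent doesn't.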